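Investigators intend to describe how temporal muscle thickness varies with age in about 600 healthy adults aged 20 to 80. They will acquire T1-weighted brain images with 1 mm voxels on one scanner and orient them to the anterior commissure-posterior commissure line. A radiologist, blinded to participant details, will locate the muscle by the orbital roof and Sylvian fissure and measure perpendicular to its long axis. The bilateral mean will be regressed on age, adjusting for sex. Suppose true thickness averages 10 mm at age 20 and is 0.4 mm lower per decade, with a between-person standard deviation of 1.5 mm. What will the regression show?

The regression will show a clear decline in thickness of about 0.04 mm per year, or 0.4 mm per decade, with a 95% confidence interval of roughly 0.33 to 0.47 mm per decade. Fitted thickness will fall from about 10 mm at age 20 to about 7.6 mm at age 80, and the p value will be far below 0.001.

The precision comes from the large sample and wide age range. If ages are spread fairly evenly, their standard deviation is about 17 years. The standard error of the slope is then approximately 1.5 divided by the product of 17 and the square root of 600, or 0.0036 mm per year. The true slope is about eleven times that size.

Because the slice and muscle edges are chosen by eye, one might wonder whether the result depends on the reader. To distort the slope, the reading error would have to change systematically with age. Here, one blinded radiologist uses the same landmarks on identically oriented images from one scanner, leaving little room for an error comparable to the 2.4 mm decline. A habit of measuring slightly wide or narrow would move the intercept and leave the slope alone. Random error in thickness would add scatter without biasing the slope, and averaging the two sides reduces it. Even a generous 1 mm of random error would raise the residual standard deviation only from 1.5 to 1.8 mm, leaving the slope about nine standard errors from zero. Reader judgement therefore does not change the conclusion.

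Individuals will still overlap considerably across ages. Age will explain roughly 15 to 18% of the variance, corresponding to a correlation near −0.4, so the plot will show a broad cloud of points around a well-determined downward line.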